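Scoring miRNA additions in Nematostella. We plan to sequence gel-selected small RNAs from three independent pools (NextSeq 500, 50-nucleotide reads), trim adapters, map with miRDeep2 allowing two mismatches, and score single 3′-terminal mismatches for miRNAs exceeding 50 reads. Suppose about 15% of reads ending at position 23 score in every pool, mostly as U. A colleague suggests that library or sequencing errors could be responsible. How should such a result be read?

The end of the miRNA is not the end of the sequencing read. In a 50-nucleotide run, position 23 lies near the middle, with adapter sequence following it, and base quality there is normally high. The familiar decline in accuracy towards the last cycles therefore has little bearing on this position.

Could ordinary errors still supply the signal? As a rough estimate, sequencing miscalls at this point affect 0.1 to 1% of bases, and reverse transcription and PCR typically contribute less. Even the upper figure is about fifteen times too small. Such errors would also occur at neighbouring internal positions and be spread among several substitutions. The characteristic artefact of the NextSeq's two-colour chemistry is a false G when signal is lost, which would not give an excess of U. An early PCR error or a few miscalls could distort one miRNA near the 50-read cutoff, but would not reproduce the same overall pattern in three independent pools. For the colleague's explanation to hold, the error rate would have to jump enormously at the final base of the insert and favour one nucleotide, and nothing here suggests that.

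The result should be read as genuine non-templated 3′ addition, predominantly uridylation, a modification that terminal uridylyltransferases make to small RNAs in many animals. Report that about 15% of miRNA reads ending at position 23 carry a non-templated terminal nucleotide, mostly U, and give the value and base composition for each pool. The percentage describes that length class, rather than all miRNA reads. It also counts only additions that differ from the genome, since a U added where the precursor already encodes U looks templated. Library and sequencing errors account for at most a small part of the figure and do not alter the conclusion.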